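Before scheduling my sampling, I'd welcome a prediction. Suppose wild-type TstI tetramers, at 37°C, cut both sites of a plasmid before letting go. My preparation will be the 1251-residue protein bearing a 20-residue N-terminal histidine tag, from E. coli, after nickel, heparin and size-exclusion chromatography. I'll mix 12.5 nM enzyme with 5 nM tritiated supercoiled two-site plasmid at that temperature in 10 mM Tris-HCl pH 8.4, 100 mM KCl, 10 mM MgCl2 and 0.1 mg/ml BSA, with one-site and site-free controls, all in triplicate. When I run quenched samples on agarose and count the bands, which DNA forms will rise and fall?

Let's first ask how our enzyme differs from the wild type. It carries four histidine tags per tetramer, whose charge might strengthen nonspecific DNA binding. But histidine's pKa is near 6, so at pH 8.4 only about one percent of those side chains are protonated. Any basic linker residues add little to a 1251-residue subunit, and 100 mM KCl with magnesium screens weak attractions. To change the pattern, the tag would have to disrupt site bridging or make release faster than cutting, which is unlikely.

We also have enzyme in excess, so separate tetramers might occupy the two sites and hinder bridging. However, we have only 12.5 nM enzyme against 10 nM sites, and a bound tetramer sees the second site on a supercoiled plasmid at a much higher local concentration. Looping should win.

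So we expect supercoiled DNA to fall and the two fragments from cutting at both sites to rise together, with only small, transient amounts of nicked circle and full-length linear DNA. The short pieces TstI excises around its sites won't register usefully on agarose. The one-site plasmid should linearise more slowly, and the site-free plasmid should stay supercoiled. Let's sample within seconds at first, then at doubling intervals out to about an hour.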